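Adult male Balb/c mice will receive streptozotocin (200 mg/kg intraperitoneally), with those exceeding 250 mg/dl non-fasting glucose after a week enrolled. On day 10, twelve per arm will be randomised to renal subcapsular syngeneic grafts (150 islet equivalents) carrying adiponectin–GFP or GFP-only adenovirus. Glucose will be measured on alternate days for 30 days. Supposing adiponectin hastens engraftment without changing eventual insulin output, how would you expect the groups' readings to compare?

A mouse pancreas holds roughly a thousand or more islets, so 150 islet equivalents replaces something like a tenth to a fifth of the normal supply. That is a marginal graft, which usually lowers glucose gradually and leaves room for faster engraftment to show. Revascularisation takes roughly one to two weeks, well within 30 days and slow enough for alternate-day readings to resolve a lead of several days.

Recovery of the recipient's pancreas could imitate graft function. However, 200 mg/kg is a strongly ablative dose, diabetes is confirmed before transplantation, and substantial regeneration within a month is uncommon. An occasional mouse near the enrolment threshold might recover, but randomisation makes that a source of scatter. Erasing the comparison would require recovery in a large share of both arms. Renewed hyperglycaemia after removing the grafted kidney would confirm graft dependence.

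Adenoviral expression might also fade too soon. It generally begins within a day or two and lasts for weeks in slowly dividing islet cells, which covers the engraftment period. Later decline matters little when eventual output is assumed equal.

Both groups should therefore start similarly hyperglycaemic, with glucose falling earlier in the adiponectin group and the gap probably widest during the first two weeks or so. The curves should then converge on a similar plateau as controls catch up, although slow grafts may not finish by day 30. Time to sustained glucose control and area under the glucose curve should favour adiponectin, while final readings should show little difference.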